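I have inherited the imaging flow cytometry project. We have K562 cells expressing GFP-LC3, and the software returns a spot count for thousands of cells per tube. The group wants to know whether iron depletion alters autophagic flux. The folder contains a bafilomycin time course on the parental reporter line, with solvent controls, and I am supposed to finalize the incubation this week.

My first thought is to take the time with the widest gap. But the software counts any bright spot, including aggregates or other membranes labeled because of the drug. Collecting thousands of cells would only make that bias more precise.

So I need the same reporter in a matched line that makes no autophagosomes, probably a verified FIP200 knockout. I'll rerun the series in both lines, with normal and depleted iron, checking viability and lysosomal neutralization. For each pair of tubes I'll compute mean spots with bafilomycin minus mean spots with solvent. A spotty knockout is acceptable, provided the drug leaves its count unchanged.

Once lysosomes are impaired and the parental difference is repeatably positive, I have my earliest time. Once the knockout difference starts moving, I have run out of time, however partial the block. Saturated counts or ailing cells would stop me sooner.

I'll take one point in between for both iron conditions and check there that the knockout's confidence interval excludes a shift that would matter. Failing that, I'll change the dose or drug.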